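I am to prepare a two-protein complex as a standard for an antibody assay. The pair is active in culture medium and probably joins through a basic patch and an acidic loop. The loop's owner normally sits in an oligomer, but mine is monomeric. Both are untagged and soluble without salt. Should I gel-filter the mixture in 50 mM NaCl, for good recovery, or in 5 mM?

My cleanup has to preserve something held only loosely. Processing tends to carry off whatever is least secure, leaving a product that looks as though it never had it. Rice leaves made transparent for microscopy can similarly lose their fluorescent label, possibly through inadequate fixation, so that positive cells look negative.

What I could lose is the basic partner. Salt weakens its attraction, the column pulls it away, and there are no neighbouring subunits to hold on. I might bottle a tidy peak of one protein and label it complex.

Activity in medium is no protection: such a pair can hold at 5 mM NaCl and mostly separate at 10 mM, although that is known from just one example. I'll dialyse both into 20 mM HEPES, 5 mM NaCl, pH 7.2, and run in that, with the smaller partner in twofold excess. Any spare basic protein left on the resin is an acceptable cost. I'll look for both bands in the peak, then check for a column artefact by native mass spectrometry in 5 mM ammonium acetate.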